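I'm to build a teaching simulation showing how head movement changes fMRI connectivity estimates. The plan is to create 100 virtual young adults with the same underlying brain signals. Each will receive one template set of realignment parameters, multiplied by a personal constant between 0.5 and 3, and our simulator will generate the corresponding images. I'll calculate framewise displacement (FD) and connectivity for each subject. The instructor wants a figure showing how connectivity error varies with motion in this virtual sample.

Is mean FD enough for the horizontal axis? With real young adults I would hesitate, since magnitude accounts for only about half the variance across FD features. People also differ in spikiness, frequency content and autocorrelation, and I would check about five principal components before dismissing motion as a confound.

But these subjects all share one template. FD is a sum of absolute parameter changes, so multiplying the parameters by a positive constant k multiplies every FD value by k. A subject's mean FD is then k times the template's mean. From that one number, I can recover k and reconstruct the entire trace.

The median and standard deviation scale with k, while the log maximum and log gamma scale shift by log k. Skewness, gamma shape, variance ratios between frequency bands and Hurst estimates stay the same. Nothing varies independently of the mean, so components would give me no new information about anyone's motion.

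The ordinary procedure will do:

1. I'll compute the reference connectivity matrix from the signals without motion.
2. I'll draw the 100 constants, scale the template, and generate each subject's images.
3. I'll process everyone with the same pipeline and calculate each subject's mean FD.
4. I'll define error as the root mean square difference between the estimated and reference matrices, counting each connection once.
5. I'll plot error against mean FD and draw a smooth curve, because the error need not grow linearly even though the motion scales that way.
6. I'll state in the caption that all subjects share a single movement pattern at different amplitudes.

However the simulator turns movement into artifact, amplitude is the only aspect of motion that separates these subjects. I'll use mean FD as the sole motion variable and make the figure.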